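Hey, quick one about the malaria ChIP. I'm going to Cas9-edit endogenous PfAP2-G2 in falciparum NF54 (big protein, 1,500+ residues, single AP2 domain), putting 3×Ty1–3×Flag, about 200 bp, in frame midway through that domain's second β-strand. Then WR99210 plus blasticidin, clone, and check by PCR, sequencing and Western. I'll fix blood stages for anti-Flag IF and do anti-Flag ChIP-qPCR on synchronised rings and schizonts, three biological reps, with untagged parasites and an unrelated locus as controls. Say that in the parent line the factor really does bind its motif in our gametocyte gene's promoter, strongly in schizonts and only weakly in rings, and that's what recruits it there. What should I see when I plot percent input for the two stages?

Expect both stages to sit at background, about level with untagged parasites and the unrelated locus, with no schizont peak.

The trouble is where the tag goes. An AP2 domain reads DNA through its three-stranded β-sheet, and you'd be putting roughly 65 residues into the middle strand. That will almost certainly wreck binding, and since motif recognition is what recruits the factor, it won't occupy your promoter. PCR, sequencing and the Western could all look right, and IF may still be nuclear, because none of them tests DNA binding.

Move the tag to the C-terminus, leaving the domain intact, and check growth and gametocyte production against NF54. Then you should see strong schizont and weak ring enrichment.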